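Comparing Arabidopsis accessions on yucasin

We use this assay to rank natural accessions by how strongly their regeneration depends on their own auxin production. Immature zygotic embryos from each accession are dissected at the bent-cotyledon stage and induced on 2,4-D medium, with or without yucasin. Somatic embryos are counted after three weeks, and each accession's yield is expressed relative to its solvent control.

1. Keep all explants on yucasin-free induction medium for the first day. Immediate exposure can kill them all, making an accession seem completely dependent on auxin synthesis.
2. Next, move them to yucasin or matched DMSO. Transferring both groups equalizes handling.
3. Score survival separately from yield, because healthy controls cannot vouch for treated tissue.
4. Leave any zero out of the ranking until you confirm that the explants lived.

The lethality is thinly documented, so check it in unfamiliar accessions by piloting immediate and delayed exposure.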